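You might decide that neutrophils have nothing to do with dissolving an implanted gel, since removing nearly all of them from a mouse's blood barely slows its breakdown. Yet disabling oxidant production in these and related cells essentially stops it. Possibly the few neutrophils that slip past the treatment are enough for the job.

Now take a genetic tool said to label two segments of the embryonic mouse hindbrain. It actually misses the rear of one. Neurons born there stay unmarked, and you could wrongly rule out their true birthplace. In both cases, we credit a tool with reaching every cell, and so undervalue the population it only partly reached.

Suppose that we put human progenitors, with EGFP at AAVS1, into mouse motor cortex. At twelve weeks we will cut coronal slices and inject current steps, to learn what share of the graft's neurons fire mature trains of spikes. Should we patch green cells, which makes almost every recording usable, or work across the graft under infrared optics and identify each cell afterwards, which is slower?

The first option trusts one label to cover the whole graft, and whatever it misses will go uncredited. EGFP is our hindbrain tool, and any dark human neurons are like the surviving neutrophils, present and perhaps working. But our gap need not have an anatomical border, so we must look for it cell by cell.

Here is what the analogies couldn't tell you. A reporter can be silenced during neuronal differentiation, even at this supposed safe harbor. Green cells may therefore be the less mature ones, making the graft look younger than it is. How much younger is unknown.

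So take the slower route. Fill each cell with a red dye, note whether it is bright, dim or negative, and stain for the human marker STEM121 and the neuronal marker MAP2. Discard host cells, and calculate the share firing trains among all confirmed human neurons. Then compare the bright ones with the rest, which should show whether green targeting would have misled you.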